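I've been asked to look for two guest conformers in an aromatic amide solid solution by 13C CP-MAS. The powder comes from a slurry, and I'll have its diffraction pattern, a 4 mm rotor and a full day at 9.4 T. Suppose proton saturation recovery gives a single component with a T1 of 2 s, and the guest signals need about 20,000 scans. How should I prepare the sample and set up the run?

With that many scans, the recycle delay decides whether the job fits. Some aromatic amide crystals have a proton T1 above 1000 s, and at that rate I would need most of a year. That is when I would try dry-milling a spare portion with a little anhydrous copper(II) chloride. On thin evidence from benzamide:nicotinamide, the treatment can shorten T1 to around a second while leaving the powder pattern unchanged.

Here, though, T1 is already 2 s, with no slow component. The usual delay of 1.3 times T1 is 2.6 s, so 20,000 scans take 52,000 s, or about 14.5 hours. That leaves room in my day for tuning and setting the cross-polarization conditions.

Treatment would gain me very little. It would contaminate the powder with copper, and milling could change the crystal form or shift the conformer populations I am meant to examine. I'll pack the powder as received, set the delay to 2.6 s and acquire overnight.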